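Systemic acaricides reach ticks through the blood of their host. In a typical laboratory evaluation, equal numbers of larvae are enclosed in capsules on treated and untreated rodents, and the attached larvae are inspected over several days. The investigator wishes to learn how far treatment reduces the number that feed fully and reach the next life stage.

Base efficacy on replete larvae recovered from a water moat beneath each individually caged host. Collect twice daily from infestation until feeding ends, then calculate 100 × (C − T) / C from the control (C) and treated (T) means per host. Recalculate with molted nymphs about eight weeks later. Report each host's yield, because a single underdosed animal can account for all survivors. Differences between attachment counts tend to exaggerate efficacy: many feeders escape notice, dead larvae remain attached, and late arrivals conceal departures. An unchanged count never establishes complete control.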